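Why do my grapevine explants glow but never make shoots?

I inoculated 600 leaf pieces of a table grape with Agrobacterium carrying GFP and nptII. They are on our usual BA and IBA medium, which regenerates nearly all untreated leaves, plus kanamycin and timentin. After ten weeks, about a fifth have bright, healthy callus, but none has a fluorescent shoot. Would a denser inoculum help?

Screen your shoot medium again on inoculated explants under kanamycin, and include a different auxin. Lasting fluorescence shows that DNA delivery works, so denser bacteria are unlikely to help. Infected cells under selection can need different hormones from untreated leaves, and IAA may succeed where extra IBA does nothing.

Cross BA at 1.5, 2.0, 2.5 and 3.0 mg/L with each auxin at 0.1 to 0.5 mg/L. Use steps of 0.1, because the useful window can be narrow. If leaves are scarce, concentrate on 2.5 mg/L BA with 0.3, 0.4 and 0.5 mg/L IAA, plus a small control on your current recipe.

Keep each combination from preculture through shoot formation, transferring every two weeks. Allow about 150 explants per treatment, spread over at least four plates and across infection batches. Rank treatments by independent GFP-positive shoots per inoculated explant.

The best starting guess is 2.5 mg/L BA with 0.4 mg/L IAA, but it rests on thin evidence from one cultivar, so let your own counts decide.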